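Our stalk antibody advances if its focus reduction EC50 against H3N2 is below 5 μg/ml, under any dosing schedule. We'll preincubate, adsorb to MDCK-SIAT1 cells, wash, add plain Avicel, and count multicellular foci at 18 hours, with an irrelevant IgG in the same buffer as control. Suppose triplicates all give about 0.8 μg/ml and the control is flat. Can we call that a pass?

Best answer: People will ask about nonspecific inhibition by the buffer, but a flat matched control disposes of that.

Your treatment does stop before the counted growth occurs, and that hides any action on later rounds. Without antibody in the overlay, a stalk antibody's EC50 can rise about tenfold, probably because it no longer impedes spread.

This may well happen in your wells, but it could only mislead your decision by making a good antibody miss the cutoff. Yours would have cleared it sixfold despite the handicap, and greater potency with antibody in the overlay would give the same verdict. Record the pass, state the schedule and focus definition, and advance it without another run.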